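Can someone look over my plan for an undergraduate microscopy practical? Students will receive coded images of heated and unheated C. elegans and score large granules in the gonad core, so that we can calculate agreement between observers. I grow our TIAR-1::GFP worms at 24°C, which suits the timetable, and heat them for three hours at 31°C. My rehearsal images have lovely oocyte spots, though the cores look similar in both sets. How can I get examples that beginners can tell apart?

Rebuild the timetable around growing the worms at 20°C. Although germline reporters are commonly kept warm, growth at 24°C leaves very few animals forming large core granules after heating. Oocytes still respond, which makes the preparation look successful. Your students would mostly be agreeing about negatives.

Keep the animals fed at 20°C from hatching, with a thermometer on the shelf. Don't rely on moving warm adults the night before. Pick mid-L4s about two days after plating L1s and allow 18–20 more hours at 20°C. Give sealed, seeded plates three hours in a 31°C bath, hold the unheated set at 20°C, and photograph straight away. If cooler growth silences your reporter, get an endogenous TIAR-1 knock-in.

Use pilot images from both sets to make a key for large, small and absent granules. Tell students to ignore perinuclear P granules and count oocytes separately. Most heated cores should now be clearly positive.

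This effect has not been widely replicated, so try both growth temperatures at your next rehearsal.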